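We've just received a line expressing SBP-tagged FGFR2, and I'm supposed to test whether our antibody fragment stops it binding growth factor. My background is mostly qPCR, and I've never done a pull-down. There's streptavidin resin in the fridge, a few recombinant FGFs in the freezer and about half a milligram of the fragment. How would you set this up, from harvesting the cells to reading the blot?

Capture the receptor on the resin, add your fragment, then add FGF and blot for how much stays bound. Check your FGFR2 isoform, and use FGF2 for IIIc, or FGF7 or FGF10 for IIIb. FGF1 binds both, but can stick to streptavidin agarose itself, which could hide blocking. This may vary with resin and dose, so if you need FGF1, first test it on empty resin, with and without BSA blocking. You'll need antibodies against your FGF and against FGFR2 or SBP.

Keep everything cold, and first run a pilot without fragment to find the lowest FGF dose giving a clear band on receptor beads and little on empty resin.

1. Rinse nearly confluent cells with PBS, allowing one 10 cm dish per two samples. Scrape each into 1 mL of 50 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with protease inhibitors.
2. Leave on ice for 20 minutes, spin at 16,000 g for 10 minutes and keep the supernatant, saving 30 µL as input.
3. Rotate pooled lysate with washed resin (20 µL per sample) for 2 hours.
4. Wash three times in the same buffer with 0.1% Triton, pelleting at 500 g for a minute, then split evenly. Cut pipette tips help.
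5. Add fragment at 0, 10, 100 and 1,000 nM in 500 µL wash buffer for an hour. For a Fab, the top dose uses 25 µg.
6. Without washing, add FGF (typically 10 nM) and 10 µg/mL heparin for another hour.
7. Wash quickly three times and elute in 40 µL of buffered 5 mM biotin for 30 minutes. Boiling the resin releases streptavidin, which runs near FGF.
8. Heat eluates in reducing sample buffer, run a 4 to 20% gel alongside 10 ng FGF, and transfer to 0.2 µm membrane. Probe the top for receptor and the bottom for FGF.

Include controls with FGF on empty resin, parental cell lysate, no FGF and an irrelevant fragment at the top dose.

Blocking shows as FGF fading with increasing fragment while receptor stays constant and the irrelevant fragment does nothing. If nothing changes, check that your fragment binds the captured receptor. Confirm blocking across three experiments, then by testing FGF-induced ERK phosphorylation in cells.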